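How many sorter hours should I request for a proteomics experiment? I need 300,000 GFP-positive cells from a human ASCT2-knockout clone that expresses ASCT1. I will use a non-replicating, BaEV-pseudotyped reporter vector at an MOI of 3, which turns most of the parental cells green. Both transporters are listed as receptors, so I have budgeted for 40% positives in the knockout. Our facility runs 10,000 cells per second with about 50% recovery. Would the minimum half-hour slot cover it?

Do not book yet, because your estimate depends on the 40%, and the real figure is probably below 1%. Your parental cells take up the vector mainly through ASCT2. Human ASCT1 is a listed receptor and supports strong cell fusion, but on its own it can give an effective titre a thousandfold or more below nominal. Roughly halving the expected yield comes nowhere near allowing for that.

First, ask whether you need this envelope. If the aim is simply to deliver the reporter, switch to VSV-G, which enters independently of ASCT2. A short booking then becomes realistic.

If you must keep BaEV, work out the booking from a measurement.

1. Test several doses on this clone, with parental cells and a double knockout lacking both transporters. Handle all of them identically, since spinoculation raises background too. Acquire enough events for about 100 positives, which could mean a few hundred thousand.
2. Subtract the double-knockout background to obtain the positive fraction f.
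3. Calculate relative efficiency, r = −ln(1 − f)/MOI. Estimate other doses from f = 1 − exp(−r × MOI), but only within the range you tested.
4. Divide the required yield by (f × recovery), then divide by the sorting rate.

Suppose f turns out to be 0.001. You would need to sort 300,000/(0.001 × 0.5) = 600 million cells, which takes about 17 hours. Your half-hour slot would deliver only about 9,000. Check the vector supply too, because exposing 600 million cells at an MOI of 3 takes 1.8 billion transducing units.

If that is impractical, change the labelling method or collect a few positives and expand them. Recheck their receptor expression before proteomics, as these rare cells may not represent the clone. The thousandfold figure comes from limited evidence and varies between clones, so base the request on your pilot.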